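A reference that makes its own contribution to a measurement can cancel the very thing being sought. I met this twice in today's reading.

Geochemists estimate weathering products by extracting weathered rock and subtracting the yield of freshly crushed rock. But the fresh material can yield more, probably because crushing exposes reactive surfaces that leaching later removes. The difference can be negative even if new minerals have formed.

Embryologists use fluorescent dextran as a passive reference for proteins gathering at the worm embryo's division spindle. Dextran gathers there too, and nobody knows why. Dividing by its signal can make a real enrichment vanish. Now to my own job.

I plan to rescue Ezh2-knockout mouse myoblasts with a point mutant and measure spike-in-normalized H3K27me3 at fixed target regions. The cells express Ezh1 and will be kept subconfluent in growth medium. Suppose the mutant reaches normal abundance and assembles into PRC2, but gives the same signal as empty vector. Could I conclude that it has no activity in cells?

Equal totals would mean that only if the backgrounds were equal. Like fresh rock, my unrescued cells may carry something that the treated sample has lost. Like a protein that matches dextran, my mutant could then be doing real work. The candidate is EZH1, which shares EZH2's partners and probably maintains some methylation in its absence. I could be calling a weak enzyme dead.

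In a human leukemia line, EZH1 protein climbs after knockout and recedes on rescue, even with inactive EZH2. For myoblasts this is only a suspicion, so I will add a catalytically dead rescue, the mouse equivalent of human Y731F. I will match expression, confirm assembly by co-immunoprecipitation and blot EZH1 throughout. If dead rescue and empty vector give the same H3K27me3, either will do as zero. Otherwise I will set 0% with the dead rescue and calculate 100 × (mutant − dead)/(wild type − dead).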